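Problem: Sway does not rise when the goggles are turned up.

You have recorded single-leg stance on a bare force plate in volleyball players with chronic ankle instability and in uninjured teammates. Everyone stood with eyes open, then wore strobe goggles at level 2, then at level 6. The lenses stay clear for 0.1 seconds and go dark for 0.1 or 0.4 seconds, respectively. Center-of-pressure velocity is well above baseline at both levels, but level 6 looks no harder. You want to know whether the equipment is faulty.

Working goggles can produce this pattern. Lengthening the dark interval blocks more vision but also slows the flicker, so the levels are not an ordered dose.

Calculate the occluded fraction as dark / (clear + dark) and the frequency as 1 / (clear + dark), using seconds. Level 2 gives 50% at 5 Hz, and level 6 gives 80% at 2 Hz.

On a firm surface, expect healthy adults' velocity to rise by roughly half at either level. Players with unstable ankles may sway more at the faster one, although the evidence for that reversal is thin.

Analyze the levels as categories. Choose total or mediolateral velocity before testing, calculate 100 × (condition − baseline) / baseline, and run a two-sided test of the group-by-setting interaction before pooling. Inspect each group's raw velocities and failed attempts before calling either level harder.

Because level 6 always came last, practice could also have lowered its sway. Check by repeating with counterbalanced order. If you need graded difficulty, pilot progressively softer foam.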